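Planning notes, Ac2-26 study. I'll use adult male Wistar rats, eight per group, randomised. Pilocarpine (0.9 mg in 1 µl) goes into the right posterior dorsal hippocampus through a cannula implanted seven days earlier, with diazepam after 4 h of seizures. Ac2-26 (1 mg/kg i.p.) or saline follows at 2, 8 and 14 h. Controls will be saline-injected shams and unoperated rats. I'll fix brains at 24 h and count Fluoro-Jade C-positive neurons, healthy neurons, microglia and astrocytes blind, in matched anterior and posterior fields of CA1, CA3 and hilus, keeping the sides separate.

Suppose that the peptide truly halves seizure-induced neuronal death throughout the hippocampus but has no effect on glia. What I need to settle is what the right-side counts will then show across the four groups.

Fluoro-Jade C marks neurons that are currently degenerating, whereas healthy-neuron counts reflect cumulative loss. Four hours of seizures should cause substantial degeneration by 24 h, particularly in the hilus and vulnerable pyramidal fields.

The cannula also causes injury, but this is confined to roughly a few hundred micrometres around the track and will be eight days old at fixation, when most acute neuronal death is over. Local gliosis will persist. To distort the treatment comparison, that injury would have to dominate the sampled fields or differ between groups. It is small beside the seizure damage, both seizure groups share it, and the shams measure it.

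On the right, I therefore expect essentially no Fluoro-Jade C-positive neurons in unoperated rats, few in shams, many after pilocarpine plus saline, and about half that number after pilocarpine plus Ac2-26. Healthy neurons will be most numerous in the two control groups and fewest after pilocarpine plus saline, with the peptide group roughly midway between. This should hold anteriorly and posteriorly wherever seizures cause appreciable loss.

Microglial and astrocyte counts should be similar in the two seizure groups. Microglia will probably exceed control levels, while astrocyte numbers may change less by 24 h. Shams may show somewhat more glia than unoperated rats near the posterior track, but the result will still read as neuronal protection without a glial effect.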